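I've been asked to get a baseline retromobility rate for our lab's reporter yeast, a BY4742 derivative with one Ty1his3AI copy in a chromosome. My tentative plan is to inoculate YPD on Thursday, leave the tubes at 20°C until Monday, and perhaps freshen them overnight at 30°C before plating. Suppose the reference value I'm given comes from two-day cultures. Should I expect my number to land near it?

My first thought is that extra days can only add His+ cells, and that a rate calculation will allow for the extra divisions. But that requires the marker to be stably inherited and its carriers to grow and plate like everything else. I can't take that for granted.

By Monday my tubes would be stationary, and in this strain that can put the apparent rate around sixfold below a mid-exponential value. I might then blame a perfectly good stock. Freshening is no safeguard, since density-fractionated stationary cells can lose much of their His+ fraction overnight at 30°C. Perhaps marked cells get outcompeted, or perhaps unfinished insertions disappear. Neither is established, so I also can't claim that the higher number is the real insertion rate.

What I need is a growth history like the reference's. I'll inoculate replicates on Monday at 5,000 cells/mL, with extra volume to make up for the thinner harvest, and keep them at 20°C. Around Wednesday, I'll confirm mid-exponential growth, write down the doublings, and plate for His+ and viable counts right away.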